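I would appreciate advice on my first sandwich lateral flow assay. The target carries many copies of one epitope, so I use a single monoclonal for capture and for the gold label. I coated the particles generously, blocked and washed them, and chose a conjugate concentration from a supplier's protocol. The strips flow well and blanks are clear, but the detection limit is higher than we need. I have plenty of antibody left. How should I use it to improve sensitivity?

Spend it on a two-factor titration that goes below your present recipe as well as above. Simply adding detector can weaken the line: it binds during the whole run and may leave the capture antibody nowhere to attach. Repeated epitopes and washed particles are no guarantee against this.

First, establish a reference. Add increasing antibody to gold at optical density (OD) 1, challenge with salt, and note the lowest loading that preserves an A540/A620 of about 3.

Next comes the decisive experiment. Prepare blocked, washed conjugates at 50%, 100%, 150% and 200% of that loading, and verify by spectrum that they remain dispersed. Run every one at OD 0.5, 1, 2, 4, 6 and 8 without changing the volume. Add levels if necessary to surround your existing settings. Include blanks and a weak positive in real matrix, at least in duplicate.

Adopt the stable pairing with the best line and no blank signal, testing further out if it borders the range.

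Outcomes are inconsistent across laboratories. You may end up near OD 0.5, or keep gaining until background appears around 4–6. Finish by checking both recipes' detection limits on replicate dilution series.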